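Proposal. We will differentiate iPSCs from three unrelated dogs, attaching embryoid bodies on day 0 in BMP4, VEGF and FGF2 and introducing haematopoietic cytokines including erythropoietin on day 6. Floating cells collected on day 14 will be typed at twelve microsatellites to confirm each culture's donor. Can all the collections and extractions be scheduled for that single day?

Review. A lone late sample can miss an early state that the culture has since left behind. Low oxygen, for instance, suppresses natural killer cells' granule release at three days, yet by a week it matches controls.

Something is likely to be missed here too. Dog CD34+CD45+ progenitors appear on days 6–7 and can be gone by day 9, for reasons not understood. Isolating them would require a day 7 harvest, bracketed daily.

However, the question is which dog the cells came from. Later blood cells carry the same donor's microsatellites as the progenitors, so the change in population cannot alter the answer. Collect and extract everything on day 14, as proposed.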